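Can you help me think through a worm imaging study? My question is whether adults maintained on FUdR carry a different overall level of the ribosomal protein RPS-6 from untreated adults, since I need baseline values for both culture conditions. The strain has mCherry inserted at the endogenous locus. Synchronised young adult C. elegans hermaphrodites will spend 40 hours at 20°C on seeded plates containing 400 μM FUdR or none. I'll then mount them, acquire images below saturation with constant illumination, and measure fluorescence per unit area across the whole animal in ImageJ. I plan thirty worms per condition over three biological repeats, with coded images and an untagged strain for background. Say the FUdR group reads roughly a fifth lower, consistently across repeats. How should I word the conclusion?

The endogenous tag reports RPS-6 abundance, and unsaturated imaging with background correction suits a comparison of overall levels. One possible concern is that whole-animal measurements include the ribosome-rich gonad and embryos, which FUdR affects. These could account for much of a 20% difference. That would undermine a claim about somatic cells or translation rate, but the question concerns the whole adult under each culture condition, so reproductive changes are a legitimate part of the baseline.

Body size also matters, because fluorescence per projected area depends partly on thickness. Explaining the entire difference this way would require worms roughly a fifth thinner, a conspicuous change that is unlikely when treatment begins in adulthood. Widths from the existing images can confirm this.

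The result therefore supports a direct statement: "Adults maintained on 400 μM FUdR for 40 hours at 20°C had approximately 20% lower whole-animal RPS-6::mCherry fluorescence per unit area than untreated adults across three biological repeats, indicating a lower overall level of tagged RPS-6." Each condition should have its own baseline, with no claim about which tissues account for the difference.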